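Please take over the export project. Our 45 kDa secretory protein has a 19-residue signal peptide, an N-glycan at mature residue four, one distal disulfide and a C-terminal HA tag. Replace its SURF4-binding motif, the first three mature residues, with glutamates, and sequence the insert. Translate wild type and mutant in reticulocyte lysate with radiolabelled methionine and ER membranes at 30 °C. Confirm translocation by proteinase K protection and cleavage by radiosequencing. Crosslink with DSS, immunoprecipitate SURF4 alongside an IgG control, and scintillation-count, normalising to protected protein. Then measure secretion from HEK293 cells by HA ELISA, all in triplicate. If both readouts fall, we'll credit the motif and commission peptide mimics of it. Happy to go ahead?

Before crediting the motif, we need to know what else three glutamates could change. They adjoin the signal peptide and might affect translocation or cleavage, but protease protection and radiosequencing address those. Reducing agent in the lysate could hinder the disulfide, although that bond is distant and both constructs should suffer alike. DSS needs amines, and the mutant retains its free N-terminus, so lost reactivity is a small concern unless the original motif contains lysine.

The glycan is harder to dismiss. The substituted residues sit immediately before the acceptor asparagine, within the stretch that oligosaccharyltransferase contacts. A site this close to the signal peptide may already be used inefficiently, and an acidic cluster could shift its occupancy, although results on this differ between labs. Less glycosylation could alter folding and lectin-assisted export, while more could physically obstruct SURF4 binding at the N-terminus. Either could change crosslinking and secretion together, so agreement between the readouts would not establish that SURF4 recognises those three side chains.

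Nothing in the plan is set up to measure this. Glycosylated and unglycosylated chains are both protected from protease, can be cleaved at the same position, and register in scintillation counting and the HA ELISA. We could therefore commission bare peptides to mimic an effect that actually depends on a sugar.

I am happy to go ahead with two additions before ordering mimics. First, run both proteins, from the translations and from cell lysates, on gels with and without PNGase F to compare occupancy, looking for a shift of roughly 2 to 3 kDa. Second, if occupancy differs, repeat the comparison with the site disabled in both constructs by changing residue six to alanine. If occupancy matches, or the glutamates still lower both readouts without the glycan, crediting the motif is reasonable. I cannot say that glycosylation will change, but I am confident the risk justifies a gel.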